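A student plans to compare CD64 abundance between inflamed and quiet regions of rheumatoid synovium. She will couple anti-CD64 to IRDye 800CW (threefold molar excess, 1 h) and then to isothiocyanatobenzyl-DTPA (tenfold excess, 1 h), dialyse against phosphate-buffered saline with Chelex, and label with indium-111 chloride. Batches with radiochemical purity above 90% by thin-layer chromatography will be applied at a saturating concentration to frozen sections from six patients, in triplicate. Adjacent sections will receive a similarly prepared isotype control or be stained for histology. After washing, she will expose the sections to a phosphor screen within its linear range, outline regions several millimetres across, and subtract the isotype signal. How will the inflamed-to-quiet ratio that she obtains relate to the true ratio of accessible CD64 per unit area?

A saturating concentration of antibody fills essentially all accessible epitopes, so the amount retained after washing is proportional to accessible CD64. The dye and DTPA attach to lysines, of which IgG has plenty for both, and the DTPA holds the indium-111. Within a batch, the average activity per antibody is the same everywhere on the section. The screen responds linearly, and regions several millimetres across are large compared with the blur of the image. Background-corrected signal per unit area is therefore accessible CD64 multiplied by a constant.

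The control deserves a moment's thought because CD64 is itself a high-affinity Fc receptor and can bind some IgG subclasses. Subtracting the isotype signal could then remove some CD64-dependent signal along with the background. However, that binding would itself scale roughly with CD64, reducing both regions by a similar fraction. It would cost signal while leaving the ratio largely intact. Labelling yield, radioactive decay and exposure time likewise cancel between regions exposed together, and the small amount of unchelated indium is mostly washed away or subtracted.

Her inflamed-to-quiet ratio should therefore approximate the true ratio of accessible CD64 per unit area, within experimental scatter. A region with three times as much accessible CD64 should give about three times the corrected signal, whether that comes from more macrophages, more receptors per cell, or both.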